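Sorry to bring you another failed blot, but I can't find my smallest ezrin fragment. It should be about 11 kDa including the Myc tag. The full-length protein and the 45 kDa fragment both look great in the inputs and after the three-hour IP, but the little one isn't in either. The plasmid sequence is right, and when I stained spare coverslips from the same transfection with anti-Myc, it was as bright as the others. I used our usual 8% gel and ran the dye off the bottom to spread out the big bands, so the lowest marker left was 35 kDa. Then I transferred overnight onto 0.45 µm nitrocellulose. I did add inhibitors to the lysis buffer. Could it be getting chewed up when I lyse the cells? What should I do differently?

You almost certainly ran it off the gel. An 11 kDa protein travels with the dye front on an 8% gel, and if 35 kDa was the last marker left, your fragment was already in the tank. The bright staining shows it's expressed, and nothing here points to degradation yet.

Rerun your leftover inputs and eluates with these changes:

- Use a 4 to 20% gradient gel to see all three constructs, and stop with the dye still on it and the 10 kDa marker visible. A 15% gel or Tris-Tricine also works well for the small one.
- Switch to 0.2 µm membrane, ideally PVDF, because small proteins can pass through 0.45 µm overnight.
- Wet transfer for 30 to 45 minutes at 100 V, kept cold, in 20% methanol without SDS. Full-length ezrin may need nearer an hour.

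Put a second membrane behind the first and probe both to catch anything that passes through. Letting the PVDF dry, then rewetting it in methanol before blocking, also helps retention.

If it's still missing, lyse a fresh well directly in hot SDS sample buffer and run that beside your usual lysate and its pellet. A band in the pellet means poor solubility, while a band only in the hot lysate would make degradation worth chasing with fresh inhibitors and a shorter IP.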